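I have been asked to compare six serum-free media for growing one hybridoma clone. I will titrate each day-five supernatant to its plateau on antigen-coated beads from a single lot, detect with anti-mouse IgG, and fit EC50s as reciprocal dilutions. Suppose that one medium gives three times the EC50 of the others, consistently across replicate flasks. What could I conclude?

Cross-reaction with bovine IgG is the obvious worry, but these media contain no serum.

I am also comparing samples by their midpoints, which say nothing about how tall a curve is. That misleads when samples level off at different heights. Polyclonal plasmas on beads can do so by orders of magnitude, for reasons not established, and EC50 then flatters those with low plateaus.

Could my curves differ in that way? Every flask holds the same clone, so I am titrating one antibody against one surface. A richer supernatant, diluted appropriately, presents the beads with the same concentration of the same binder as a poorer one. More antibody therefore slides the curve sideways beneath a common ceiling, and the midpoint captures that difference.

I would conclude that this medium yields about three times the concentration of binding antibody by day five. I will fit and report the EC50s as planned.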